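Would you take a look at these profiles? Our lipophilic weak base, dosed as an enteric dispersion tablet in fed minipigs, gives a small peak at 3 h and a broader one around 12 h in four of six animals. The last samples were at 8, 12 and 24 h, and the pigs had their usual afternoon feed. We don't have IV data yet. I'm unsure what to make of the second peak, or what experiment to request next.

My best bet is staggered gastric emptying. Fed minipigs can retain tablet material for many hours, so some leaves early and the rest follows, perhaps with the afternoon feed. Enterohepatic recycling comes next, then late absorption from the lower gut. With nothing between 12 and 24 h, the peak's timing and area are poorly defined.

Request an IV arm in the same pigs on the same feeding schedule, sampling every two hours from 6 to 16 h, then at 20, 24, 36 and 48 h. A rebound after IV dosing supports recycling, while a smooth decline points to absorption.

If IV must wait, compare the tablet with the suspended dispersion, delaying the afternoon feed in a further period. Adding paracetamol marks liquid emptying, though it won't track retained tablets. If the suspension also peaks late, check release in FeSSIF-V2 from pH 5.0 to 6.0, since a meal may leave the intestine too acidic for polymers such as HPMCAS-HF.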